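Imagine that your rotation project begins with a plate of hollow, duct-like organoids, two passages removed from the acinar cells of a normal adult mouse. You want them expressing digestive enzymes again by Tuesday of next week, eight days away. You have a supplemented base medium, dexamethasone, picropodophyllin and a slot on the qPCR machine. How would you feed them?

Think four days on, four days off. Give 10 µM dexamethasone with 0.2 µM picropodophyllin, then take both away, leaving every other supplement in. Amylase and Cpa1 mRNA climb strongly by day 8. Most of you would have kept dosing, and you would have lost that climb. Late dexamethasone suppresses both transcripts, and late picropodophyllin suppresses Amylase. Have the cells changed how they respond, or just had too much drug? That remains open, but the remedy holds either way. Change the medium on Friday, and measure those two transcripts on Tuesday.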